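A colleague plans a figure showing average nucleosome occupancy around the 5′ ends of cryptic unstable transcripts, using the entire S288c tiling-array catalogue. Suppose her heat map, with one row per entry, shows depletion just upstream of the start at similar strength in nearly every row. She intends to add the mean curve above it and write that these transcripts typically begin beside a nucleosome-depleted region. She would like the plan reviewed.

The plan is sound. An average over an inherited catalogue misleads when a subset supplies a feature that the other entries lack. That happens at the 3′ ends of this catalogue, where the mild dip comes largely from the fifth or so of entries not recovered by rrp6Δ RNA-seq. A claim about that dip would call for retesting the entries and plotting the groups apart.

Her heat map rules out this concern for the feature she is describing. The depletion is about equally strong in nearly all rows, so no minority can be generating it. Removing any fifth of the entries would leave much the same curve. This also fits the fact that 5′ depletion persists in cryptic unstable transcripts called afresh from RNA-seq.

She should orient the entries by strand, align them at their starts, and average occupancy across a 500 bp window. Keeping the heat map below the curve will let readers see how consistent the pattern is. I recommend making the figure from the full catalogue and keeping her sentence as written.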